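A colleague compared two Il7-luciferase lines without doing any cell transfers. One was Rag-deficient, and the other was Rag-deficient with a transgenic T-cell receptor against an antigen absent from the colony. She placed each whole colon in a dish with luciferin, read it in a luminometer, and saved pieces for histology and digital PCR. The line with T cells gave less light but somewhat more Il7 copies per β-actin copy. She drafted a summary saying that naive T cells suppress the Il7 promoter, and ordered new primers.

The summary does not follow from the data, and the primers may be fine. A luminometer adds up light from every producer, just as a camera does. Digital PCR expressed per β-actin copy is still a ratio. Because epithelium supplies much of the colon's RNA, having less of it reduces both terms of that ratio and largely cancels out.

Naive T cells consume IL-7 whether they are injected or develop in the animal. Her transgenic mice should thus have less of the epithelial hyperplasia that surplus IL-7 causes, making their colons dimmer. They should also have less of the receptor signaling that appears to repress Il7, raising the normalized mRNA. Both of her readings could be correct.

I recommend the following work before she changes the assay.

1. Measure crypt height, producers per crypt and Ki67 staining in the saved tissue, and estimate producers per colon. This is the essential missing measurement.
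2. Calculate the light ratio between the lines and divide it by their producer ratio, keeping the transgenic line in both numerators. A result above one would agree with her PCR. A result clearly below one would leave a real discrepancy to investigate.
3. Confirm that the T cells are naive and the colons uninflamed. This argues against induction by inflammatory cytokines and against distortion by leukocyte RNA.
4. Examine Rag-deficient mice that also lack the IL-7 receptor. If feedback is responsible, they should have high Il7 mRNA without hyperplasia, and her transgenic line should approach their level.
5. Measure nascent Il7 RNA in sorted producers before making any firm claim about transcription.

This pattern has not been consistent across laboratories, so she should verify it in age-matched, cohoused animals. For now, her summary should say that total reporter output is lower and normalized Il7 mRNA is higher.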